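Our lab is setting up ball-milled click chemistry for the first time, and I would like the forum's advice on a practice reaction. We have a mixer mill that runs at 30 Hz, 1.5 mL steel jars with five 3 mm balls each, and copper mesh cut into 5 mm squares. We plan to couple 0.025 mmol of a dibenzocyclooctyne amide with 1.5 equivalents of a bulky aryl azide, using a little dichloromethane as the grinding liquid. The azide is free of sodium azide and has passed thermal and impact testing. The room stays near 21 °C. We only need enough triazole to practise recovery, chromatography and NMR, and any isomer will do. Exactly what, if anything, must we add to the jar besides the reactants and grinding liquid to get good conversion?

My starting thought is that a dibenzocyclooctyne reacts with azides through ring strain, so it should need no catalyst. What I need to check is whether a bulky azide could make that too slow for a sensible milling time.

Assuming molecular weights near 400 and 250, I have 0.025 × 400 = 10 mg of alkyne and 0.0375 × 250 ≈ 9 mg of azide. With about 10 µL of dichloromethane, that makes roughly 30 µL of paste. Even at the end, the excess azide is 0.0125 mmol in 0.03 mL, or about 0.4 M.

If I assume a sluggish rate constant of 0.01 per molar per second, the half-life at that concentration is 0.69/(0.01 × 0.4), or about three minutes. Five times slower would still give four half-lives in an hour, which is over 90% conversion. A paste is not an ideal solution, but that is a comfortable margin without heating. Nor does bulk necessarily slow an aryl azide, since flanking substituents can twist it out of conjugation and make it more reactive toward strained alkynes.

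Could the charge be too small to mix without a solid grinding aid? About 20 mg is reasonable for a 1.5 mL jar with small balls, and the liquid helps the reactants meet. Salt or silica would mostly add a recovery step. Some dichloromethane may escape, but the reactants would remain concentrated and mixed.

Would the copper help anyway? Ordinary copper click catalysis goes through the acetylide of a terminal alkyne, which this internal alkyne cannot form. The uncatalysed reaction can give two regioisomers, but you accept either. Your azide testing also addresses the main concern about milling it at this scale.

I would therefore add nothing besides the balls, reactants and grinding liquid, and leave the copper mesh out. Mill at 30 Hz for about an hour. I am confident no additive is needed, though less sure of the minimum time, and I expect high conversion to a mixture of two triazole regioisomers.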